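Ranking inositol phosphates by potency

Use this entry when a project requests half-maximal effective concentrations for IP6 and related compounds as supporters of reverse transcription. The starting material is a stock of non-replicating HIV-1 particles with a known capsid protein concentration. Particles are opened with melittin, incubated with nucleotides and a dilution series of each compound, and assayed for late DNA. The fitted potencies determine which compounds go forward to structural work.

Most people would pick the lowest melittin dose that gives good DNA yield and start the dilution series. However, below about 2.5 µg/mL at 50 nM capsid protein, late DNA can form without supplement, possibly because residual membrane stabilizes cores. That raised baseline can flatten the curves and make rankings unreliable.

1. Fix the buffer and use 50 nM capsid protein, because particle input may shift the melittin requirement.
2. Test 1, 2.5, 5, 10 and 20 µg/mL melittin with and without 40 µM IP6 for 16 hours at 37°C. This pairing matters most, because yield alone cannot reveal dependence.
3. Include no-melittin and no-dNTP controls to measure synthesis in untreated particles and background DNA.
4. Divide supplemented by unsupplemented late copies to quantify dependence. A denominator at background gives only a lower bound.
5. Run and fit the compound series at a dose where this ratio plateaus high with strong supplemented yield, likely around 10 µg/mL, so the curves reflect the compounds.
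6. Recheck new particle and melittin lots, because the threshold is approximate and thinly documented.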